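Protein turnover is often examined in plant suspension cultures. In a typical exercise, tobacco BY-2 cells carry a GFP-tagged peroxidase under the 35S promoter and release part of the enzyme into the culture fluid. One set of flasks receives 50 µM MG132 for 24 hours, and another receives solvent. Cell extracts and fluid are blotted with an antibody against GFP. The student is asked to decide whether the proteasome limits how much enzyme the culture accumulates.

The telling detail is a full day of concentrated inhibitor with no measurement of RNA. Calling 35S constitutive does not establish that its transcript withstands this treatment. In animal cells, such exposure can deplete a transgene's message and reduce its protein severalfold, both inside and outside the cell. That evidence is slight, and plant cultures need their own check.

Abundance approximates t × m / (d + s), with m denoting mRNA and t, d and s the rate constants for translation, degradation and secretion. A falling numerator can thus hide a successful block of degradation.

Sample each flask for RT-qPCR, using DNase, controls without reverse transcriptase, and reference genes verified at equal RNA input. Set 2^(−ΔΔCt) beside the protein changes in extract, fluid and insoluble material. Test lower doses and exposures of 2–8 hours, retaining the gentlest that accumulates polyubiquitin with transcript and viability preserved.

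When message and enzyme decline together, the question remains open. A short chase, repeated with a more selective inhibitor such as epoxomicin, then tests turnover directly.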